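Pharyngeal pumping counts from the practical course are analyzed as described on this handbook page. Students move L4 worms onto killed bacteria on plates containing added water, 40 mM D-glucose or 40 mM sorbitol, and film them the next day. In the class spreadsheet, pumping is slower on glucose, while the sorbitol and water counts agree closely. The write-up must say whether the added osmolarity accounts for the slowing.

1. Check which solute served as the control. Trouble arises when L-glucose is used alone, because it can mimic glucose and make a real response look osmotic. These plates used equimolar sorbitol, so that concern does not apply.
2. Estimate glucose minus sorbitol and sorbitol minus water, with confidence intervals, because the claim rests on a direct difference between the solutes.
3. If glucose is clearly below sorbitol, report that osmolarity alone is unlikely to explain the slowing. No further group is needed, since the question does not concern metabolism.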